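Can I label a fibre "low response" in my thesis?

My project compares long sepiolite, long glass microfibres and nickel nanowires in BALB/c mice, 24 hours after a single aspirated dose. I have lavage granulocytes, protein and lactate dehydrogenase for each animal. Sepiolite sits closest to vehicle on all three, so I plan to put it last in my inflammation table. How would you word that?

Putting sepiolite last could give your most damaging fibre the best rating. All three measurements come from the same wash, which may barely sample regions congested by long mineral fibres. Nobody knows how often this overturns a ranking, so look at the tissue first.

Give extra mice each treatment and take their lungs, unwashed, at 24 hours. Have someone blinded grade infiltration, early granulomas and interstitial thickening across all lobes. Write "low response" only when both grade and granulocytes are low. Heavy lesions with few recovered cells mean a tied or undecided position, with both findings shown.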